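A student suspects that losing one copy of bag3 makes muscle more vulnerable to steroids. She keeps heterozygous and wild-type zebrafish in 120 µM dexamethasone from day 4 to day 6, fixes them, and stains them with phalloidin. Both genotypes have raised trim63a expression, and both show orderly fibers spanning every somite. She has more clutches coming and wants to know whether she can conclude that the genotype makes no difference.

**1. Do the orderly fibers justify her conclusion?**

They do not. Atrophying muscle can look normal when fixed straight from the drug. The likely reason is that larvae mostly lie still, so even weak fibers stay attached. Two scores of zero can conceal quite different fragility.

**2. What should she change with the next clutches?**

She should finish treatment with one hour at 39 °C to make the larvae swim. Tricaine comes only afterward, followed promptly by fixation. Each genotype needs drug and vehicle groups, heated and unheated, with at least 20 larvae per group across three experiments. She then counts recoiled fibers on coded slides and compares the proportions with 0, 1–6, and 7 or more by chi-square test.

**3. What would make a difference believable?**

The conditions rest on limited evidence, so a pilot should show mild damage in treated wild types and nearly intact vehicle controls. Both genotypes must also swim similarly. Because warmth stresses proteins too, she should describe any difference as susceptibility to detachment under heat challenge.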